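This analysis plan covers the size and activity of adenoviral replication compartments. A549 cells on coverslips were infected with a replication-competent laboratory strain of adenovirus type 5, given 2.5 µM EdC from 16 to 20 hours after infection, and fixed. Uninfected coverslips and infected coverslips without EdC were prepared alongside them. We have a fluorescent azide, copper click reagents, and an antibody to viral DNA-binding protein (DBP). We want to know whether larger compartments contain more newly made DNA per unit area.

We will use standard copper-catalyzed azide detection. EdC fails to label adenoviral DNA usefully in the E1-complementing lines HEK293 and HER911, where 5-vinyl-2′-deoxyuridine and an intercalating acridine orange–tetrazine are needed. These samples are A549 cells with replication-competent virus, for which 2.5 µM EdC is suitable, so there is no reason to change the chemistry.

All coverslips will be permeabilized, immunostained for DBP, and clicked in one session. We will image them at identical settings, avoiding saturated pixels. Compartments will be outlined in the DBP channel so that their selection does not depend on EdC brightness.

For each compartment, we will record its area and mean click intensity, subtracting the mean compartment intensity of infected cells without EdC. Uninfected coverslips will confirm the specificity of the DBP stain. As a routine check, EdC signal should coincide with DBP and exceed the background.

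We will then plot corrected mean intensity against area and estimate the slope, accounting for compartments that share a nucleus or coverslip. A positive slope would indicate more recently labeled DNA per unit area in larger compartments.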